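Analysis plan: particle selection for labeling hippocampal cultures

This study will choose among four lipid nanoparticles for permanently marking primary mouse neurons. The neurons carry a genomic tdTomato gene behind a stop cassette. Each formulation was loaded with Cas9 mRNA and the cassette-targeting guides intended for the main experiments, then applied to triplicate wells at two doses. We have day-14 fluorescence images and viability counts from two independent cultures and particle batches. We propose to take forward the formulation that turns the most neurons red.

Red cells arise in this system when Cas9 and its guides reach the same neuron, cut the cassette, and leave a repaired locus that permits tdTomato expression. Each positive neuron therefore records a successful edit.

Fluorescence can misorder formulations when the particles deliver the fluorescent protein's own mRNA as a substitute for editing cargo. Success with that short transcript may not carry over to Cas9 mRNA plus guide, and a far dimmer candidate may prove the better editor. Our particles contained the intended editing cargo, and the signal is the intended edit. No substitution occurred, so we will rank directly from the images.

For each well, we will divide the number of red neurons by the number of live neurons, using one positivity threshold throughout. We will average these fractions within each formulation, dose and batch, then compare formulations at matched doses. The one with the consistently highest fraction and acceptable survival will go forward. If the leaders differ by no more than the batches do, we will choose on toxicity and cost.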